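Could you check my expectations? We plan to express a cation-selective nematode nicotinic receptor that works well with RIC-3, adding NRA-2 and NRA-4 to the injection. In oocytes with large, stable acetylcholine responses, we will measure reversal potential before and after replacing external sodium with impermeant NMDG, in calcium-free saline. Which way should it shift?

You are stacking several aids to one process, and such aids sometimes work against each other. Pooled helpers can reduce or erase a receptor's current, possibly through faulty assembly or competition for translation. That is why, when rescuing a silent receptor, one adds them singly and keeps only combinations that surpass the best single helper.

Your mixture might also change the number of working channels, in either direction. However, reversal potential depends on selectivity and ion gradients, whatever the channel count, and each responding oocyte is its own reference. Removing the main permeant external cation will shift it to more negative voltages. Use the mixture you planned.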